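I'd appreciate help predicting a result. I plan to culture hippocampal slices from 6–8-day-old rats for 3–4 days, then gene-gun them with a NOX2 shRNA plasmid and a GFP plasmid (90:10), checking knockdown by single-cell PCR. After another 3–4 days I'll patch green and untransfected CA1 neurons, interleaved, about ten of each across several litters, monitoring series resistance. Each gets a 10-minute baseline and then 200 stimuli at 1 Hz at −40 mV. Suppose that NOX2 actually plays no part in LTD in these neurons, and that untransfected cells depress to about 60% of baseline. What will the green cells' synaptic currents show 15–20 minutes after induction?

The green cells should show normal LTD, with currents at about 60% of baseline, matching the untransfected cells within ordinary scatter.

If NOX2 plays no part, knocking it down leaves the mechanism intact. Pairing 1 Hz stimulation with −40 mV will still relieve enough of the magnesium block for NMDA receptors to admit calcium and trigger AMPA receptor removal.

Only the green cells carry a gold particle, GFP and a hairpin, so it is reasonable to ask whether transfection itself could impair LTD. To change the prediction, it would have to disable plasticity in cells that remain healthy enough to patch and give stable synaptic currents. Neurons badly injured by bombardment generally die or become visibly unhealthy during the following 3–4 days, while healthy survivors expressing GFP ordinarily retain LTD. An individual hairpin can have off-target effects, but these are not a reason to expect this one to block LTD after such brief expression.

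Expect depression of roughly 40% in both groups, even where single-cell PCR confirms good knockdown.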